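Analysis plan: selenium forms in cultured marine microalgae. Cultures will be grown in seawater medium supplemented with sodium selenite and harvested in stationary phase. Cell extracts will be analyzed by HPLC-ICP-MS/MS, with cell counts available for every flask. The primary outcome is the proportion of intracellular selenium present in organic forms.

Pellets will be washed three times by centrifugation, each time in ice-cold 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5. Saline alone can leave surface selenite that would count as intracellular and lower the organic proportion. Phosphate removes more, probably by competing for binding sites.

Because validation covers few species, a pilot will compare one, two and three washes of pooled culture, with and without phosphate. Acceptance requires extract selenite per cell to plateau while organic peaks remain stable. Residual selenite will be reported as putative and wash-resistant.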